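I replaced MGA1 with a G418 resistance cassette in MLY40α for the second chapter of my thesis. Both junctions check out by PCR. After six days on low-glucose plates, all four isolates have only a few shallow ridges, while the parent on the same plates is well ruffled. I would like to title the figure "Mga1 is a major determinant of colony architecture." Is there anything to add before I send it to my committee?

Hold that title, because your isolates should be considered mga1Δ rim15 double mutants. Unlike MLY41a, MLY40α has a premature stop in RIM15 (1216G>T). The parent still ruffles, but the stop turns the normally slight effect of mga1Δ, or tpk2Δ, into a large one, and all four isolates inherited it.

Sequence RIM15 in both stocks and remake the deletion in verified RIM15⁺ MLY41a. Then restore RIM15 in a current isolate, expecting much of the ruffling to return. Judge that rescue against a RIM15⁺ MATα control, because being MATα independently reduces complexity a little.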